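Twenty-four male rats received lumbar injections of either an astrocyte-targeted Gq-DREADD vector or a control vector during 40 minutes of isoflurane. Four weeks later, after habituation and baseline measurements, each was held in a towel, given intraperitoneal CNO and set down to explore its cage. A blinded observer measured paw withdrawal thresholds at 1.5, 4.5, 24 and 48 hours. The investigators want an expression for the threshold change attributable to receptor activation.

Subtract the control group's mean change from baseline from the DREADD group's mean change, and read the result in the usual way.

To derive this, consider what makes up a measurement. A rat's threshold at time t contains its own baseline level b, a shared shift s(t) from handling, repeated testing and off-target drug action, and random error e. DREADD rats also carry the activation effect A(t):

Control threshold = b + s(t) + e.

DREADD threshold = b + s(t) + A(t) + e.

The term A(t) can depend on the circumstances of dosing. Touch and movement during the first minutes of activation appear to favor stronger nociceptive synapses. When rats are anesthetized through that period, synapses weaken and A(t) can be near zero, which no subtraction repairs. Here, the isoflurane was given four weeks before CNO, and the rats were exploring their cages as activation began. The input was present, so no additional dosing condition or correction is needed.

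The calculation follows directly.

1. For each rat and time, compute d = threshold minus baseline threshold. This removes b.
2. Average d within each group. The control mean estimates s(t), and the DREADD mean estimates s(t) + A(t).
3. Take the difference: estimated A(t) = mean DREADD d minus mean control d. Because both groups received CNO, its shared off-target effects cancel.
4. Compute the standard error as √(v₁/n₁ + v₂/n₂), where v is each group's sample variance of d and n is its number of rats. Multiply by the Welch t critical value to obtain the half-width of the confidence interval.
5. To test the whole time course, use a repeated-measures model with group, time and their interaction.
6. Confirm receptor expression in dorsal horn astrocytes.

A negative estimate indicates mechanical hypersensitivity, which would be expected to fade by about two days. An estimate near zero should be judged by its interval and the expression check.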